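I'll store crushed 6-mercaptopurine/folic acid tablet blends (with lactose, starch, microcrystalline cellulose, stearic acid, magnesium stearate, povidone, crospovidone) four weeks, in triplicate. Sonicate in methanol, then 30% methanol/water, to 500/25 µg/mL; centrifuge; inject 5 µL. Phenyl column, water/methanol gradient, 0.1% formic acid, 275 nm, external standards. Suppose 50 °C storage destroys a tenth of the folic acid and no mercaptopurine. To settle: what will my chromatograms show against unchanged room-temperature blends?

A detector at 275 nm sees only material that dissolves, survives centrifugation and absorbs at that wavelength. Both drugs absorb there, and the phenyl column separates them, with the small, polar mercaptopurine expected early and folic acid later as the methanol rises.

Could extracted excipients lie under either peak and distort the areas? They would need appreciable absorbance at the same retention time. Cellulose, crospovidone and most of the starch end up in the pellet. Lactose dissolves but is essentially transparent and runs near the solvent front. Any dissolved stearic acid or stearate lacks a useful chromophore, and povidone absorbs mainly at much shorter wavelengths. Both sets of blends also contain the same excipients, so there is no realistic source of a signal large enough to hide a tenth of the folic acid peak.

The 50 °C chromatograms will therefore show folic acid at its usual retention time with about 90% of the room-temperature area. Against the external standards, that is about 22.5 rather than 25 µg/mL. The much larger mercaptopurine peak will be unchanged within replicate scatter, at about 500 µg/mL. Small new peaks may appear from folic acid cleavage products, such as p-aminobenzoylglutamic acid and pterins, although their areas need not add up to the loss because they absorb differently. With ordinary precision of roughly 1–2%, the triplicates should show the drop clearly.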